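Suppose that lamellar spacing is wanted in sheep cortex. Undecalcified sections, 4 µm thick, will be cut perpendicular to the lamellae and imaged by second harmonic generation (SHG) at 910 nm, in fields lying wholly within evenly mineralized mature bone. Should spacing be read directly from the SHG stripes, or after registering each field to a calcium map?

Oblique cutting would exaggerate the spacing, but these sections are perpendicular. A subtler issue is that brightness is being read as structure, which is risky when composition changes across an image. At forming surfaces, for example, fibril-poor deep osteoid is brighter than adjacent bone, perhaps because mineral attenuates SHG. Its band could pass for a dense, mature lamella unless mineral were mapped on the same section.

These fields cross no such boundary. Within evenly mineralized bone, the stripes follow the repeating arrangement of collagen, a standard source of SHG contrast, and a calcium map would relabel nothing. Take the direct route. Draw profiles at right angles to the stripes, measure across several complete repeats, and divide by their number.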